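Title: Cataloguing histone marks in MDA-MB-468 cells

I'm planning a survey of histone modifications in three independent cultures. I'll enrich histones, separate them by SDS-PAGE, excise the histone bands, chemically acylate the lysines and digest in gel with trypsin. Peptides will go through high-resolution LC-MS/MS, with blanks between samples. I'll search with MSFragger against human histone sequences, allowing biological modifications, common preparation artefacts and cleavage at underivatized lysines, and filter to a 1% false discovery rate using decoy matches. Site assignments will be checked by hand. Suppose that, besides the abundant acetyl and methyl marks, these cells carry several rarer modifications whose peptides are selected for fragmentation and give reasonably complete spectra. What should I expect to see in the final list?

The excised bands will contain some non-histone proteins missing from your database. Could their spectra match decoys and raise the threshold enough to hide rare marks? They would need to score as well as real histone matches, but chance matches mostly score poorly, especially with accurate fragment masses. Reasonably complete spectra score well however rare the modification, so losses should be confined to marginal identifications.

Expect many acetyl and methyl sites, particularly on the H3 and H4 tails, plus the rarer modifications included in your search, supported by fewer spectra and sometimes missing from a replicate. Most should be localisable by hand, and preparation artefacts such as methionine oxidation will appear alongside them.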